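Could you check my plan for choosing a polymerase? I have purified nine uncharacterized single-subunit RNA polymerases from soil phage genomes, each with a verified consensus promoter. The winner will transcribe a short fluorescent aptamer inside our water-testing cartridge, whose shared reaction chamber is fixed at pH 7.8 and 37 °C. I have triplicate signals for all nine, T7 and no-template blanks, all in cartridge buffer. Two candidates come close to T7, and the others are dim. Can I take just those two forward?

Rank the enzymes on the cartridge-buffer data you already have. Average the replicates and calculate (candidate signal − blank) / (T7 signal − blank), checking that enzyme amounts, template amounts and incubation times were matched. If the two leaders stand clear of the rest by more than the replicate scatter, take them forward.

Dropping dim candidates would be premature if you were free to choose the reaction buffer. Some polymerases mined from phage genomes peak sharply near pH 6.5, so ordinary T7 conditions can understate their output roughly two- to sixfold. In that situation, pH 6.5 belongs in the first screen. Your chamber, however, is fixed at 7.8, and you measured at 7.8. Activity at another pH would never appear in your product, so an acidic titration cannot change your choice.

Next, run the two finalists and T7 on a denaturing gel to confirm that they make full-length aptamer. Then test all three in assembled cartridges and choose the one with the strongest reproducible signal above background.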